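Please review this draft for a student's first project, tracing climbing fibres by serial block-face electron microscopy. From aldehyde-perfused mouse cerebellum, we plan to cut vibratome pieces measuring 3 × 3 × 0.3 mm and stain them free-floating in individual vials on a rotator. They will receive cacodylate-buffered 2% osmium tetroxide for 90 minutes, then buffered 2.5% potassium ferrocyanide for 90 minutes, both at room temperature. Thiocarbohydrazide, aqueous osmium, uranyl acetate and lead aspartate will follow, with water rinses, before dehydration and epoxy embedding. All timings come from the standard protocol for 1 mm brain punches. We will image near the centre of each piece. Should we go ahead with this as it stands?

The microscope will register electrons backscattered by heavy metal at the block face, so tracing depends on membranes being continuously stained at the centre of each piece. A poorly stained membrane can look like cytoplasmic continuity between two processes, and a crack or charging patch can make a fibre appear to end.

The obvious worry is that a 3 mm piece is wider than the punches for which the timings were developed. Penetration, however, depends on the distance to the nearest exposed surface. Your centre is 0.15 mm from either face, compared with about 0.5 mm in a punch. Since diffusion time scales roughly with distance squared, your slabs should fill several times faster, even allowing for a punch being supplied from all sides. Floating them individually on a rotator keeps both faces exposed and the solution mixed. Each holds only 2.7 microlitres of tissue, so ordinary millilitre volumes should not be depleted.

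A pale core can also arise when osmium and ferrocyanide are applied together and a dense outer band forms, but your sequential steps let osmium penetrate first. Conversely, thinner tissue experiences each reagent for longer at depth, raising the possibility of osmium loss during the ferrocyanide step or damage during thiocarbohydrazide treatment. Yet your centre should see conditions broadly like those in the outer part of a standard punch, which these timings also stain well. The later osmium, uranium and lead steps supply the usual contrast and help limit charging, while imaging at mid-depth avoids the vibratome-damaged surfaces.

Nothing in the change of shape creates an appreciable risk of losing membrane contrast where you will image. Go ahead with the protocol as drafted.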